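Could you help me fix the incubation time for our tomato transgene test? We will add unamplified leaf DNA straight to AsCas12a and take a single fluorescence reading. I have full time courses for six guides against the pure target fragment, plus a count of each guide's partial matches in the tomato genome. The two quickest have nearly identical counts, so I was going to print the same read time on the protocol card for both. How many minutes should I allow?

Set each guide's read time from fresh curves with non-transgenic tomato DNA added at your working concentration. Equal match counts do not mean equal delays, and slowdowns can differ severalfold.

First inspect all six seeds, meaning the eight guide bases beside the PAM. Favor five or more purines, then low GC. Pyrimidine-rich seeds, particularly uracil-rich ones, usually lose the most time. This trend is untested in tomato DNA, so run triplicates, subtract no-target controls and choose the shortest time to half-plateau. Read when that guide clearly separates your weakest required positive from the blanks.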